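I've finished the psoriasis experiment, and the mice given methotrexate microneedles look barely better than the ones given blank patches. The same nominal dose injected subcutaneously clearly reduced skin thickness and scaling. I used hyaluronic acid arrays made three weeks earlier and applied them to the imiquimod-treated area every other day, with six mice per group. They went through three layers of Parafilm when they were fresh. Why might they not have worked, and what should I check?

My best bet is that much of the methotrexate never entered the skin. The injection shows that the drug and model respond, but imiquimod-treated skin is thick and scaly, and hyaluronic acid softens as it absorbs moisture. Three Parafilm layers is roughly 380 µm, and that result on fresh arrays says little about stored ones on a plaque.

Start by repeating the Parafilm test with leftover arrays. Then apply stored and fresh arrays to healthy and imiquimod-treated skin, ideally freshly excised, and examine the needles afterwards. Confirm punctures in sections if you can, because scale traps dye. If only the stored arrays fail, dry them thoroughly and seal them in foil with desiccant. If both fail on plaques, try needles around 700 to 800 µm, with an applicator and firm support under the skin.

If they penetrate but come back largely intact, suspect short contact or cream residue. Clean and dry the site, press for 30 to 60 seconds, and secure against grooming. Compare removal at 5, 15 and 30 minutes to choose a wear time, and apply patches several hours before the day's imiquimod.

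The next possibility is that the nominal dose overstates what was in the needles. Shave them off and assay needles and backing separately by HPLC at about 303 nm, using a neutral or slightly alkaline extraction buffer. Drug in the backing is mostly undelivered, so if much is there, cast loaded tips with a drug-free backing. Comparing fresh and stored arrays will also reveal degradation, which matters if they were exposed to light.

Before repeating, estimate delivery by subtracting drug on used patches and skin swabs from the starting load, and match the injection to that amount. If delivery proves good, pilot a higher dose or daily application. Meanwhile, measure epidermal thickness blind in any saved tissue, since clinical scores from six mice could miss a partial effect.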